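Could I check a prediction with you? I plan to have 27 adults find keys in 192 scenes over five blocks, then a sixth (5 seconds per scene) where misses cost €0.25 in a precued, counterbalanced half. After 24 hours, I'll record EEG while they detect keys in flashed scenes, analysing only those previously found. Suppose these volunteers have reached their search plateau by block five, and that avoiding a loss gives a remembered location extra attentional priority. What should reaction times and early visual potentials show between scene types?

Your prediction depends on what the sixth block changes, so I first considered whether the threat of losing money could simply teach people those locations better. To explain a next-day difference, it would have to produce appreciably more learning in one half of the scenes. With search already at plateau, the same five-second allowance, counterbalanced assignment and analysis restricted to found keys, there is little room for that. A plateau in search doesn't exclude better overnight consolidation, but that would be one route by which loss avoidance confers priority.

Practised volunteers will also rarely miss, so they will lose very little money. That would matter if the effect required experienced punishment. Here, though, the precue tells them what is at stake, and each successful search is an avoided loss, which is exactly the event you suppose adds priority.

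The remaining question is whether memory can act early enough. Recognising a scene and retrieving a location probably takes a few hundred milliseconds, so modulating a response at about 100 ms requires the scene to be visible before the key. A brief keyless preview, roughly half a second to a second earlier, provides that. If scene and key first appeared together, I would expect the difference mainly in later activity and behaviour.

Given your assumptions and that lead time, I would predict faster responses to keys at their remembered locations in loss-avoidance scenes than in safe scenes, with equal or better accuracy. The target-evoked P1 over lateral posterior sites should be larger, plausibly most clearly contralateral to the key, while an N1 change is less certain. Both scene types already benefit from memory, so expect modest differences, roughly tens of milliseconds at most and a fraction of a microvolt.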